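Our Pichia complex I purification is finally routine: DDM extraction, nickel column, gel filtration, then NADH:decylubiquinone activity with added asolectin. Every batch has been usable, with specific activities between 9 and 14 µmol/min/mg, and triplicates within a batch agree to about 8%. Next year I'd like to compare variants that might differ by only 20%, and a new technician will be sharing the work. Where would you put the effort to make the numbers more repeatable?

I'd put the effort into a frozen reference batch and a standardised lipid reactivation step. Your purification sounds healthy, but the spread between batches is as large as the effect you want to see, and extra wells won't fix that.

Snap-freeze one good wild-type batch in single-use aliquots, keep it at -80 °C, and run it on every plate. Then assay three or four existing batches side by side on three days, remeasuring their protein together. If they converge, the variation comes from the assay or protein measurement. If their ranking persists, it comes from the preps.

In the assay, lipid and detergent are the likeliest culprits. Aliquot one large asolectin stock under nitrogen, and fix the protein concentration, preincubation time and final DDM. Around 0.15% each of asolectin and CHAPS is a reasonable starting point, but titrate once and work on the plateau. Keep decylubiquinone at a fixed 100 to 200 µM, with constant solvent, temperature and fitting window. Use piericidin-inhibited wild type as your background, since quinone-site variants may be truly resistant.

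For the preps, harvest at the same growth stage, fix the DDM to protein ratio and column wash volumes, and pool the same part of the peak. Use the same concentrator cutoff and concentration factor too, since DDM concentrates with the protein.

Pichia also has alternative NADH dehydrogenase (NDH2), which can follow yeast complex I through both columns in varying amounts and inflate the rate. Your preps may be free of it, so compare NADH with 200 µM deamino-NADH, which NDH2 barely oxidises, with and without 1 µM piericidin A. Insensitive activity seen only with NADH points to NDH2. Use deamino-NADH throughout unless the two agree in every prep.

I'd also measure NADH:hexaammineruthenium activity on every sample. The ratio of quinone to ruthenium activity cancels errors in enzyme concentration, although for variants near the flavin you should normalise to FMN content instead. Only normalise rates that clearly exceed background.

For the comparisons, grow and purify wild type alongside the variants, and count independent cultures as your replicates. With about 15% variation between preps, you need roughly ten of each to detect a 20% difference reliably, whereas at 7% about four will do. Have the technician assay the reference with you first, then split a membrane batch and purify half each. After that, each of you should handle both wild type and variants, so operator differences can't masquerade as phenotypes.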